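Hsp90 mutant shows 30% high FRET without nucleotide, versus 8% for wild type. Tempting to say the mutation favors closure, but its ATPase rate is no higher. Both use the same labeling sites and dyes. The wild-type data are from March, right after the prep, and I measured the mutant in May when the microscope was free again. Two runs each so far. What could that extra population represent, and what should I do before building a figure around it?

My first suspicion is damaged or aggregated protein, especially if the mutant was also made in March and waited until May. Was it frozen, while the wild type was measured fresh? In labeled EF-Tu, even flash freezing in glycerol can unpredictably create a population at E = 0.9 to 1 that passes for the compact state. Hsp90 may not share this, but check where your extra population sits. For now, the mutation is confounded with storage and measurement date, and repeat runs of one prep can't separate them. Thaw an untouched aliquot if you have one, spin it at about 20,000 g for 10 minutes, and ideally reisolate the dimer by gel filtration, though this may not remove damaged protein.

Next is a difference between sessions. Altered alignment or detection efficiency can move events across a fixed FRET cutoff, while background and acceptor bleaching change which bursts you count. Reanalyze both datasets with their own correction factors and matching selection criteria. While there, check whether the high FRET bursts are unusually bright, long or odd in stoichiometry, which would suggest aggregates. If the low FRET peak has also moved, suspect calibration.

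Real closure remains possible. An unchanged ATPase rate doesn't exclude it, because a mutation can favor closure while slowing hydrolysis or reopening. That comparison also means most if it used the same labeled material you measured.

The quickest experimental test is to run both proteins on one day, alongside a DNA standard, without nucleotide and with 2 mM AMP-PNP plus magnesium. Allow an hour or more for closure, and keep temperature, salt and any subunit exchange step identical. If the March wild type now also shows about 30%, storage or the setup is responsible. A true closed population should match the AMP-PNP peak position, and the open molecules should still convert. If only the mutant is high, it could still simply store worse, so freshly labeled, never-frozen protein is the deciding test.

Hold the figure until the difference survives in at least two, preferably three, independent preps handled in parallel. Label both proteins shortly before each booking, keep them dark on ice, and rely on frozen aliquots only once several have matched fresh material. If the difference holds, you can report a shift toward a closed-like state without faster turnover.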